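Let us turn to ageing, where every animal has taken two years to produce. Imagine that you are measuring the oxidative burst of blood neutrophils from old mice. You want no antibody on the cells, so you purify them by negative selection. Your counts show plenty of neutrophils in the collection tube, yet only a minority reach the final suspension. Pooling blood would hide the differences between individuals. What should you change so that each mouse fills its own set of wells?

Ask where the missing cells went. In mice, platelets commonly cling to neutrophils, and these pairs are probably pulled out along with everything else you meant to discard. Extra washing leaves the pairs intact. Mobilizing drugs merely feed an altered population into the same wasteful process.

Stain some starting blood for Ly6G and CD41. If double-positive events are common, try eliminating platelets in the living donor. Once the procedure is approved, give an intravenous anti-GPIbα antibody at roughly 2 µg per gram, and wait between several hours and a day. Use gentle handling, because these animals bruise and bleed readily. You want CD41-positive platelets down by more than 90% before the terminal collection.

A doubling of yield or better is plausible but poorly established, so rehearse before committing your precious cohort. Include isotype controls, and calculate recovery as neutrophils out divided by neutrophils in. Because activation would distort a burst assay, also check that CD11b has not risen and CD62L has not fallen. And if your question concerns how age affects native platelet-neutrophil complexes, leave the platelets alone.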